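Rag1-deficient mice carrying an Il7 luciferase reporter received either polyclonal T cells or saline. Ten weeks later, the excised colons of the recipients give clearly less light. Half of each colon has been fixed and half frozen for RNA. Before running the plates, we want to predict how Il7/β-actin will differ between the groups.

These hosts begin with overgrown colonic epithelium, because unconsumed IL-7 expands the very cells that make it. Transfer therefore changes producer number.

Let N be producer number and a be expression per producer. Light sums over cells, so L ∝ N × a.

qPCR gives Q ∝ Na/(Nr + B), where r is β-actin per producer and B is β-actin from all other cells. When epithelium supplies most of the RNA, B is small and Q approaches a/r. N largely cancels.

T cells consume IL-7, reversing the overgrowth and apparently relieving IL-7 receptor-dependent repression of Il7. Thus N falls while a rises. Hypothetically, one-third as many producers with 1.5-fold expression give half the light but up to 1.5 times Q. Predict a modest qPCR rise, unless colitis inflates B.

Results from other labs are mixed, and the feedback is inferred, so check this in your samples. Estimate producer number from the fixed halves and divide the light fold change by the producer fold change. The quotient should move in the same direction as Q.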